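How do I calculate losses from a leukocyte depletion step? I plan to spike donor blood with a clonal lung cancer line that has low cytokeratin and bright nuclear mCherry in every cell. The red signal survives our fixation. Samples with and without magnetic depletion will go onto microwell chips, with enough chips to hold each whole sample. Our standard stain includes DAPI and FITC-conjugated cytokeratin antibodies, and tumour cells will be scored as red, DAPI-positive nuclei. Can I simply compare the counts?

Which cells get counted depends on the signal used to identify them, and yours is a reporter that every cancer cell carries. So yes, you can compare the counts.

Low cytokeratin matters when cytokeratin positivity is part of the scoring rule. In that setting, with low-expressing lung cancer lines spiked into blood and read on microwell chips, a directly conjugated cocktail misses about nine of every ten cells. The remedy there is indirect staining, meaning unlabelled antibodies followed by a fluorescent secondary, which lifts detection to somewhere around half to three-quarters. In your experiment, a cell with no visible FITC still has a red nucleus and still counts. You have no reason to change the stain.

Here is how to get the loss estimate.

1. Prepare a single-cell suspension and count it carefully. Keep it mixed while dispensing, because settling will make the spikes unequal.
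2. Add the same number of cells to paired tubes from each donor. Several hundred per tube will keep counting noise manageable.
3. Deplete one tube of each pair. Put the other through the same red-cell removal and loading, but omit the depletion procedure.
4. Load each sample completely, then fix, stain and image all chips with the same settings.
5. Set the red threshold on unspiked blood as usual, and total the red, DAPI-positive nuclei for each sample.
6. Divide each total by the number added to get overall recovery. Calculate the fraction lost to depletion as 1 − (depleted count / undepleted count).
7. Repeat with several donors, and report the mean paired loss and its spread.

Keep the depletion step if the reduction in leukocytes is worth that loss for your application.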